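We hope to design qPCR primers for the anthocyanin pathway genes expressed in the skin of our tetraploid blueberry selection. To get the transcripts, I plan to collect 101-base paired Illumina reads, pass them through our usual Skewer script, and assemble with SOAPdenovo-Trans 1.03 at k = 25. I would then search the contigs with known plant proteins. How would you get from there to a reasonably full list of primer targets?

You can only design primers for transcripts that get assembled, so change the read preparation first. With your data and settings, a light Skewer trim yields roughly half the conserved BUSCO genes that strict Trimmomatic processing does. An assembly that incomplete is a poor place to hunt for a whole pathway.

Start with Rcorrector on default settings. Follow it with Trimmomatic, specifying adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30 in that order. Correction cannot substitute for this step, and you should leave the thresholds alone even if close to a quarter of your reads are rejected.

Assemble the remainder as planned, and also at k = 21 and with multiple k-mers, since either can reach or exceed Trinity's completeness. Compare them by BUSCO with a Trinity assembly, for which a light trim is usually slightly better. Multiple k-mers sometimes reduce contiguity and accuracy, which matters for primers, so inspect your candidates' protein alignments.

Take your targets from the most complete assembly with sound alignments. Then map the original, uncorrected reads to them and place the primers away from variable sites.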